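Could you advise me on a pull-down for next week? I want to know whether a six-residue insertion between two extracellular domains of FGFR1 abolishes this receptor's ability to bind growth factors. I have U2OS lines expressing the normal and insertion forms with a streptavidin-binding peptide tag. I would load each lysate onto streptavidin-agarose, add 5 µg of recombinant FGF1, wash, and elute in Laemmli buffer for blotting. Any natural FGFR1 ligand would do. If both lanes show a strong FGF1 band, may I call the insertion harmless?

That conclusion could clear a receptor that binds nothing. Recombinant FGF1 sticks strongly to streptavidin-agarose itself, and Laemmli buffer releases it whether or not the receptor held it.

Start by giving empty resin 5 µg of FGF1 and, separately, 5 µg of its relative FGF2, using your intended washes. Blot the eluates beside known fractions of input and matching normal-receptor pull-downs. Keep FGF1 only if the empty beads retain far less than the receptor beads.

If only FGF1 sticks, switch to FGF2, which works for tagged FGFR1 from U2OS cells, though the following conditions are not necessarily optimal. Incubate captured receptor with 5 µg for one hour at 4°C, treating an equal volume of empty resin identically. Wash with lysis buffer containing 0.3% Nonidet P-40, then phosphate-buffered saline, and blot for FGF2 and FGFR1. Include beads exposed to lysate without tagged receptor. If both ligands stick, try different blocking or washes and retest.

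Subtract the empty-resin signal and divide by captured receptor. If the two forms still match as you lower the dose, report that the insertion preserves FGF2 binding.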